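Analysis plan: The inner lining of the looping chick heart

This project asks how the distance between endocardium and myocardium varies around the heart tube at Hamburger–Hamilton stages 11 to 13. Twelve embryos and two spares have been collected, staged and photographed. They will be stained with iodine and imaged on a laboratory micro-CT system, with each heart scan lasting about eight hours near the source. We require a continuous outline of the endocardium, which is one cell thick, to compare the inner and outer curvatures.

The main precaution will be to shield every specimen with reflective Mylar. Prolonged radiant heating can soften edges, weaken the endocardial signal and collapse thin membranes, altering the very spacing we intend to measure. Rigid mounting and equilibration leave that heat input in place, while projection registration cannot correct deformed tissue.

Before staining, we will record each heart by confocal microscopy as a geometric reference. CT preparation can shrink tissue and collapse lumens, perhaps osmotically, so CT volumes will be treated as underestimates.

Stained embryos will be transferred into just-melted cocoa butter in plastic straws approximately 4 mm across. The butter will be left to solidify, keeping them supported and moist. We will then apply a few close-fitting layers of Mylar around the embryo's position, secure the ends outside the imaging field, and verify clearance over 360 degrees. The film turns back radiant heat with little X-ray absorption.

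Following equilibration, projections will be acquired at an identical angle several minutes apart. Persistent displacement will prompt additional layers or a longer source distance. Hearts will be scanned at 0.5–0.6 μm, and whole-embryo overviews at about 1.5 μm.

Segmentation will initially use intensity alone. Despite its crystallinity, cocoa butter provides a homogeneous background at these voxel sizes, probably because its attenuation varies little. Corrections for texture or voids will be added only where these are observed. This expectation would need reassessment under strongly phase-sensitive settings.

Spacing will be measured where the endocardium is sharp and continuous, with its identity confirmed by subsequent histology. Lumen shape will be compared with the confocal reference, because sharpness does not exclude shrinkage.

Shielding has only qualitative support, and the best number of layers is unknown. Before the main series, we will therefore assess edge sharpness and membrane shape in the spares with and without film. The shielded scan will come first, as thermal damage may be permanent.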